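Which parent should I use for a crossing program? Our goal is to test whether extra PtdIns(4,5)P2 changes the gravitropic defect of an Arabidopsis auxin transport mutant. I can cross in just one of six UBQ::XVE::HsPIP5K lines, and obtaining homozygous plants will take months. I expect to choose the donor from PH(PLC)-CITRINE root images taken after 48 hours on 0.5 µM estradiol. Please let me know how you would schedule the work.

Put a lipid measurement ahead of the first pollination. The induction you describe drives a massive PtdInsP-to-PtdInsP2 shift in HsPIP5K seedlings, yet PH(PLC)-CITRINE stays in the root cytosol. Choosing from those images could cost you the best donor, and an unchanged gravitropic defect months later might simply reflect a weak kinase line.

Test all six candidates with and without estradiol, using three six-day-old seedlings per sample and three replicates per treatment. After about 20 hours of labeling with 10 µCi of ³²P-orthophosphate per sample, extract the lipids and resolve them by thin-layer chromatography. Use phosphorimaging to quantify PtdInsP and PtdInsP2, and compare each candidate with its own mock.

Departure of the PtdIns4P sensor PH(FAPP1)-CITRINE from the plasma membrane can back up the result qualitatively, but it should not decide between donors. Schedule a repeat of the lipid assay in the homozygous mutant progeny before you score root bending.

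Make the cross with the line that gives the largest consistent lipid shift.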